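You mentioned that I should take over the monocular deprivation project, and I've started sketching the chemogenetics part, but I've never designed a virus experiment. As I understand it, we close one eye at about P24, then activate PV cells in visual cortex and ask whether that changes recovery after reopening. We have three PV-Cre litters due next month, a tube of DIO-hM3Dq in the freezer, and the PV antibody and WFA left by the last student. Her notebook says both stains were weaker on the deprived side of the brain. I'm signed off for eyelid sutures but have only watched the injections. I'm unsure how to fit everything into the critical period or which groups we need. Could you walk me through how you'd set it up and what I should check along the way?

I would inject well before closing the eye, mainly because AAV needs two to three weeks to express. The notebook also suggests deprivation lowers PV, whose gene drives Cre. Cells that recently lost PV can retain enough Cre to be targeted, but that is uncertain after deprivation, so if you ever need to inject later, first stain both hemispheres for Cre and PV at that age.

Here is a workable schedule:

- At P14 to P15, inject binocular V1 opposite the eye you will close. Try 200 nL at about 2 to 5 × 10^12 vg/mL, roughly 2.5 to 2.8 mm lateral to lambda and 0.4 mm deep. Cre is only just coming on, so labeling will build gradually.
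- At P24, suture, then check the lids daily and exclude mice with openings.
- At P29, reopen and measure the shift, using VEPs or intrinsic imaging.
- Give CNO at 1 mg/kg twice daily, and remeasure at about P31 and P34, before that day's dose.

Recovery from brief deprivation is often quick. If you want to rescue poor recovery, deprive beyond the critical period instead.

Use four groups, crossing deprived or nondeprived with hM3Dq or DIO-mCherry, and give everyone CNO to control for its own effects. Randomize within litters and aim for roughly eight to ten per group. That will take more than three litters, so pilot with the first and prioritize the deprived groups next.

This month, practice dye injections, get signed off, confirm the protocol covers pups, and order the control virus. Check your tube's serotype, titer and thaw history too.

The pilot should answer three questions:

- Is expression established by P24? Look for coverage of binocular V1 and mostly PV-positive cells. If sparse, try injecting at P1 to P3.
- Does CNO work? Look for c-Fos in labeled cells after 90 minutes, and lower the dose if visual responses vanish.
- Does the weaker staining replicate? Compare hemispheres in deprived, uninjected mice with identical imaging settings.

After deprivation, score PV and WFA intensity within mCherry cells, since a faint or absent PV stain need not mean mistargeting.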